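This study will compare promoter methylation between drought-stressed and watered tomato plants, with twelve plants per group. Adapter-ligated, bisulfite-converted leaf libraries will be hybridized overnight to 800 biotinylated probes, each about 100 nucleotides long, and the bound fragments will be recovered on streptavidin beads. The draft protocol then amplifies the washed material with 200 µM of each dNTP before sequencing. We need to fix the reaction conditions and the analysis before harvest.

The probes are biotinylated baits, which select their targets by hybridization and are pulled down on beads. No probe is extended or closed into a circle, and the inserts are already in the library when capture begins.

That settles the nucleotide concentration. Nanomolar dNTPs are worth trying when inversion probes on converted DNA are filled by Stoffel fragment and sealed by Ampligase. In that reaction, more nucleotide can shift the products toward empty or chimeric circles, so 5–50 nM for 16 hours near 50 °C is a sensible start. Findings vary among labs, and users of that chemistry should confirm the choice by sequencing a titration. Our capture has no such competition between circles, and cutting dNTPs that far would simply deprive the PCR of substrate. We will follow the standard workflow.

1. We will spike unmethylated lambda DNA into each sample before conversion and measure conversion efficiency in a pre-capture aliquot. Non-CpG cytosines are unsuitable for this check because plants methylate them.
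2. We will distribute stressed and watered samples evenly across batches, then hybridize and wash as the bait supplier directs.
3. We will amplify with 200 µM of each dNTP and the fewest cycles that give enough library, using a uracil-tolerant polymerase wherever converted strands are copied.
4. We will sequence a few libraries first to check on-target fraction, duplication and evenness of coverage. Poor enrichment will prompt a review of hybridization and wash stringency.
5. We will trim reads, map them with a bisulfite-aware aligner and remove duplicates.
6. We will count methylated and unmethylated calls separately for CG, CHG and CHH contexts, applying the same coverage threshold to both groups.
7. We will compare groups with a beta-binomial model that treats each plant as a replicate, and report methylation differences with false discovery rate control.

The draft's amplification conditions need no change.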